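Dear student,

How can a bacterium seem to acquire genes that it had all along? In ancient dental plaque, DNA from an unrecognised sister species gets assigned to a familiar gum bacterium. The sister lacks certain virulence genes and is better represented in old samples, so those genes look like recent arrivals. Whenever one label covers two kinds of thing, a change in their proportions can imitate a biological difference. Keep that in mind for your project.

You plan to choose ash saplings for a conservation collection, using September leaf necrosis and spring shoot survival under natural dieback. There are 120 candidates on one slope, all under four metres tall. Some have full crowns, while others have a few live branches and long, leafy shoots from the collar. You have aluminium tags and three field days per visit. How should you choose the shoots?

Your single label is "shoot", and it covers both branch tips and collar sprouts. Just as old plaque supplies more of the sister species, ruined trees will supply more sprouts. Your ranking could then reflect the kind of shoot, and you might collect some of the most susceptible trees on the slope.

I say that because very vigorous shoots, with more than 20 leaves, can show far less necrosis and mortality than ordinary ones, even on badly damaged hosts. You couldn't have deduced this. It rests on modest field evidence, has no known explanation and doesn't establish lasting resistance.

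Happily, you need no sequencing to tell your two kinds apart. Tag the terminal shoots of two reachable branches per tree, and write down origin, leaf count and crown dieback. Keep vigorous sprouts on a separate sheet, and choose your trees on ordinary shoots and crown condition together.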